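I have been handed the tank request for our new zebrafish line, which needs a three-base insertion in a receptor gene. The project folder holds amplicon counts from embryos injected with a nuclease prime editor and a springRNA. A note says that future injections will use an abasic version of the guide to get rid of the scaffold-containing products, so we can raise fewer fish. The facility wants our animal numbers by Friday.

I cannot cut numbers on that basis. In embryos, blocking scaffold copying removes bad alleles without measurably adding good ones. I will budget from exact reads divided by all reads and assume the abasic guide leaves that fraction unchanged.

What could save tanks is a pegRNA with a homology arm of about 13 nt, which should give several times more exact insertions. Evidence covers few loci, so I will check it in ten individually sequenced embryos before lowering the request. Sequencing offspring will then tell me the actual transmission rate.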